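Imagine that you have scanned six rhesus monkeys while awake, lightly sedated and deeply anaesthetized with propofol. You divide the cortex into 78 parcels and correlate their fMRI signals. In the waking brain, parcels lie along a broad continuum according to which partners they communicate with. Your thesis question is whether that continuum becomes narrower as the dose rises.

You will be tempted to accept the gradient defaults, 10% density and normalized angle. With so few parcels, they can leave genuine narrowing undetected. So plan to turn two knobs a long way: kernel and density. Name cosine at 10% as your main test beforehand, and run normalized angle at 10%, 50% and 90% too. The third knob, alpha, barely matters; leave it at 0.5. Make sure your graphs stay connected, compare ranges within each setting, and publish everything. Nobody has proved cosine best, so see whether your versions point the same way.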